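A hasty reader, finding a toxic protein downstream of the nerve pathway engineered to make it, concludes that the protein travels between cells. Yet the pathway is dying. Its terminals possibly release the delivery vector, allowing downstream neurons to make the protein themselves.

Cultured sensory neurons invite a similar error. A fragment that pulls the scaffold protein AKAP9 off the Golgi is useful for brief studies of axon regrowth, but reduces survival over several days. Dying neurons grow nothing, and so inflate the apparent block.

In both, the treatment harms something on which the assay relies, and the harm resembles the effect being sought.

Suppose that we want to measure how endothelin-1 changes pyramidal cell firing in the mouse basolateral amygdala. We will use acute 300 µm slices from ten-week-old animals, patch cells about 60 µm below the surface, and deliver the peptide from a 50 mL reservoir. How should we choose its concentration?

Bath delivery exposes the entire slice, and the depth of the cells tempts us to be generous. But the stronger the exposure, the likelier it is to disturb the tissue supporting the measurement.

As tracing needs intact terminals and regrowth needs living neurons, patching needs a stable slice. Its vessels remain contractile, and endothelin-1 at 1 nM or more constricts them. Recordings deteriorate, probably because the tissue moves, and spikes vanish. Like the missing axons, these missing spikes would exaggerate inhibition, and cannot be credited to neuronal receptors. Cell death is unproven here, however, so the thing to watch is the vessel.

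Let the vascular threshold set the dose. Add 25, 50 or 100 µL of 100 nM stock to the reservoir for 50, 100 or 200 pM, using a fresh slice each time. Image a large nearby vessel before and during application. Take the highest concentration that causes no narrowing or tissue shift and keeps series resistance within 15% of baseline for 30 minutes. Expect about 200 pM, at which firing falls but cells still spike with sufficient current.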